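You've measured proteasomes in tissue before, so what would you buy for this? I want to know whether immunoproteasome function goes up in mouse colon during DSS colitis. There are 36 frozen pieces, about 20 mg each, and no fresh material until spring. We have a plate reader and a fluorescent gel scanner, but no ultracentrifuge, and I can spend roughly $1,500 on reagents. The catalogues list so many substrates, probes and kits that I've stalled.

I'd buy Ac-ANW-AMC for LMP7 activity, Ac-PAL-AMC for LMP2, Suc-LLVY-AMC for total chymotrypsin-like activity, bortezomib for background controls and free AMC for standards. Then add a small vial of the activity probe Me4BodipyFL-Ahx3Leu3VS, if your scanner reads fluorescein. Skipping kits should put this near your budget, but get quotes first. Frozen tissue is fine, and you don't need an ultracentrifuge.

Homogenise each piece in 200 µL of cold 50 mM Tris pH 7.5, 5 mM magnesium chloride, 1 mM DTT, 2 mM ATP and 10% glycerol, without protease inhibitors. Spin at 16,000 g for 15 minutes and freeze single-use aliquots. Expect roughly 1 mg of protein.

Read 10 µg per well with 50 µM substrate at 37°C for an hour, at about 350/440 nm. Subtract matched wells pretreated with 1 µM bortezomib, because inflamed colon is full of other proteases. Pilot two control and two DSS samples first.

To confirm, label 20 µg with 0.5 µM probe for an hour at 37°C and scan the gel. Mouse β5 and the nearby immunosubunits can overlap, so rely on the plate assay for numbers, and drop the probe first if money is short.

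A rise may reflect infiltrating leukocytes, so borrow a CD45 antibody if you can. Separating out the epithelial contribution is a good use of the spring tissue.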